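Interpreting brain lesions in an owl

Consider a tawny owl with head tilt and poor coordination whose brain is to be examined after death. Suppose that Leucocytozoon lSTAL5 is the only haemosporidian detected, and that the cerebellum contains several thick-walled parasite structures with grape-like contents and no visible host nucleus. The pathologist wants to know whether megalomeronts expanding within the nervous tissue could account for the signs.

Any explanation of the signs depends on where the parasites lie. Structures like these can be apparent meronts gathered inside a blood vessel, with its wall simulating a capsule. Calling them megalomeronts on sight could therefore place the lesion in the wrong compartment. Experience is limited to very few tawny owls, and in brain the vessel is recognized largely by its form, actin support having come from kidney.

Examine each wall for a flat to cuboidal lining, branches and enclosed erythrocytes, remembering that a ruptured megalomeront may also contain blood. Stain an adjacent section for smooth muscle actin, using normal vessels as the control, and read only the wall and its encircling cells. Follow the structure through further H&E levels in search of a central body.

If one appears within a single enlarged host cell, diagnose a megalomeront. If none appears and actin labeling agrees with vascular features, report an intravascular cluster consistent with meronts. Otherwise leave the stage undetermined. In every case, assess the surrounding tissue for damage before attributing the signs to the parasite.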